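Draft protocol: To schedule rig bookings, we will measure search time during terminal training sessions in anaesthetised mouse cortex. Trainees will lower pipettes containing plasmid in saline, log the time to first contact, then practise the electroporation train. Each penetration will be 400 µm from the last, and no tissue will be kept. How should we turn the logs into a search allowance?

Repeated tracks might seem a source of bias, but each search starts well clear of the previous one.

More notably, an extracellular fluid will meet opened cells, which it may harm through ionic disturbance. In mouse cortex saline does fail to give labelling, so expression work calls for potassium gluconate internal solution. That failure can only mislead you if the endpoint comes after the pulses. Your clock stops before them, and saline pipettes still detect cells, so proceed as drafted.

1. Advance at 2 µm per second.
2. Stop the clock at an 8–10% resistance rise.
3. Divide total search time, including fruitless tracks, by contacts obtained.
4. Multiply by the contacts wanted per session.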